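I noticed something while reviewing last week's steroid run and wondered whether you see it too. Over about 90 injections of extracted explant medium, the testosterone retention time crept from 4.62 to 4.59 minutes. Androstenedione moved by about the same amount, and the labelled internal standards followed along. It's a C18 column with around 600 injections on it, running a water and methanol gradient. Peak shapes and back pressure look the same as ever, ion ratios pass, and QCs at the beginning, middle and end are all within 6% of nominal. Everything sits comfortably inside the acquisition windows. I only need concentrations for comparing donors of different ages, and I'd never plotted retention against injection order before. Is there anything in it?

No, there's nothing here to worry about. A shift of 0.03 minutes is under two seconds, or about 0.6%, which is ordinary over 90 injections. A slight change in column temperature or mobile phase composition is enough to do it, and most long runs show a similar slope once you plot them.

Both analytes and their labelled standards moved together, so the area ratios that give you concentrations are unaffected. Your QCs confirm that across the run, and the steady peak shapes and pressure give no reason to retire the column. Use the concentrations as they are and go ahead with the age comparison.

For future batches, keep the same method and randomise donors across the injection order, as you would for any group comparison. I'd only investigate if peaks approached the window edges, resolution deteriorated, or QCs or ion ratios began to fail.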